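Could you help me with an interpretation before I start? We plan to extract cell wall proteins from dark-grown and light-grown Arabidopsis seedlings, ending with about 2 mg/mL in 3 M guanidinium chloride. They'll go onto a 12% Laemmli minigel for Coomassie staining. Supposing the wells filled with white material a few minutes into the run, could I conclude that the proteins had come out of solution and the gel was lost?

No single glance at the wells could tell you that, because you are bringing together two ingredients that can make a solid with no protein present at all. Wherever reagents precipitate each other, the bulk of the deposit is a poor guide to the fate of the substance being measured.

Your pair is guanidinium and dodecyl sulfate. You would be blaming the wall proteins for an expected reaction, and might throw away a readable gel. Enough SDS-coated protein probably gets into the gel early, leaving the solid behind. That picture rests on limited experience with nuclear proteins, so include a known protein mixture with and without guanidinium, in widely spaced lanes. Matching patterns would argue against serious losses or mobility shifts.

Extracts at roughly 3 M can give resolved Coomassie lanes with no cleanup, even when the wells turn white. Make sure both of yours have the same guanidinium concentration, mix four volumes with one of 5× Laemmli buffer, boil and load straight away. Hold the gel at 80 V until you see both the precipitate and the dye front within the stacking gel. Then cut the power, rinse out the wells, put fresh running buffer in the gel compartment, and run to the end before judging the result.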